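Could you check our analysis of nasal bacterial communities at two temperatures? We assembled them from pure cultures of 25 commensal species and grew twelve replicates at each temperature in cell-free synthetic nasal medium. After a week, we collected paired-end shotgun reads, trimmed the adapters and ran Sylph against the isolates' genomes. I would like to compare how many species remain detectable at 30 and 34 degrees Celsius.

Go ahead with the ordinary comparison. Sylph counts can depend heavily on filter stringency when human-rich reads undergo host removal, particularly with unpaired, very-sensitive-local Bowtie2. Your communities came from pure cultures in cell-free medium, so there is no host DNA to remove and no host filter to test.

Subsample the libraries to equal depth, profile them with identical settings and count the species in each culture. Compare temperatures using cultures as replicates, and report the difference with a confidence interval. One set of profiles is enough.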